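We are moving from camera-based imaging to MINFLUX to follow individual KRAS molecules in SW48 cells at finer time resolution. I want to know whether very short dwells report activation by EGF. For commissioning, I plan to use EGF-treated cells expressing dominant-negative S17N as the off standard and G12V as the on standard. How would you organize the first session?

Add wild-type KRAS, and measure all three proteins with and without EGF before naming an off standard. In stimulated SW48 cells, S17N is trapped more than wild-type or oncogenic KRAS, presumably through its tight binding to the frequently trapped exchange factor SOS1. Finer time resolution will not remove real stops, so your two standards could give an upside-down scale and lead you to blame the instrument. What one lab sees here does not always match the next, and MINFLUX samples motion differently, so establish the order on your setup.

Match expression and labeling, and withdraw serum for 1 hour. Collect tracks from about 20 cells per construct, before and 3.5 minutes after 10 nM EGF, staggering dishes to keep the timing. Apply one dwell definition throughout, and compare the fraction of time spent dwelling.

If S17N dwells clearly more than starved, unstimulated wild-type, commission the instrument with that wild-type condition as the off standard, and verify the on and off states by pulling down GTP-bound KRAS.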